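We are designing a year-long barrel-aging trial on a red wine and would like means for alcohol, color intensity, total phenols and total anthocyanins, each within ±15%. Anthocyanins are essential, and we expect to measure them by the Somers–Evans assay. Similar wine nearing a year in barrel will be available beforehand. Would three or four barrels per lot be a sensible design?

Let your most variable essential measure set the number. For low-anthocyanin Touriga Franca after a year in new French oak, that is Somers–Evans anthocyanins, whose between-barrel CV (standard deviation as a percentage of the mean) runs around 30–50%, roughly tenfold that of phenols or color. Your wine could differ, but a CV of 40% would require about 30 barrels.

Use the older wine to find out. Collect two independent samples from each of five or six matched barrels, and run triplicate Somers–Evans assays, splitting each pair across days. Test the same samples by liquid chromatography or the pH-differential assay, which can give 3–10% in other barrel-aged reds.

Retain Somers–Evans if its CV is around 10% or lower. Otherwise, examine the pairs. If they differ as much as barrels, tighten handling and daily consistency and repeat. If they match, try the second assay where it varies little, and budget more barrels where both vary widely.

Finally, set your barrel count by solving n = (t × CV/15)², with the 95% Student's t for n − 1 degrees of freedom.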